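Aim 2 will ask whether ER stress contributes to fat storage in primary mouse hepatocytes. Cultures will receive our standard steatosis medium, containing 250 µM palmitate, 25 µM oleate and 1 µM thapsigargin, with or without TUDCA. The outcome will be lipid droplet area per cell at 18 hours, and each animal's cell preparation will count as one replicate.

Design. We will estimate the TUDCA effect separately at 0, 50 and 250 µM palmitate. In one human iPSC-derived hepatocyte line, rescue is present at 0–50 µM and absent at 200 µM despite continued viability. Mouse thresholds may differ, so a negative result in our standard medium alone would be uninterpretable.

TUDCA (500 µM) or vehicle will precede each cocktail, with oleate, thapsigargin and albumin held constant. Controls will comprise carrier, thapsigargin alone and fatty acids alone at every load.

Contrasts. Within each load, thapsigargin's contribution is cocktail minus fatty acids alone. Rescue is cocktail with vehicle minus cocktail with TUDCA. Nuclear counts will accompany both, and loads will not be pooled.

Decisions. Clear rescue at 250 µM will justify keeping that medium. Rescue confined to 0–50 µM will demonstrate masking, though not its cause, and further work will move there. If rescue is absent throughout, we will first verify that thapsigargin adds lipid and that TUDCA lowers CHOP mRNA at 4 hours. We will report ER stress dependence only if pathway knockdown also decreases lipid and stress markers.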